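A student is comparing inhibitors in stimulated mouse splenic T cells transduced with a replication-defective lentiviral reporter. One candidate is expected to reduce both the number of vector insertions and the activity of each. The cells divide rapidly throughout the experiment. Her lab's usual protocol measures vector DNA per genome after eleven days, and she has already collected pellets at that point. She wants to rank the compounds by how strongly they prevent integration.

Rank the compounds using a new harvest around day 3, and resample those cultures around day 7.

**1. Why could her existing pellets give the wrong ranking?**

Dividing T cells that express a reporter provirus appear to be outgrown, whereas silent copies persist. Controls can lose enough copies within a week to make a silencing inhibitor look useless. No choice of PCR undoes that loss.

**2. How can she count insertions while unintegrated DNA remains?**

She needs nested PCR between the LTR and a genomic repeat. Human work uses Alu-LTR qPCR, but mice lack Alu, so she should validate a B1 repeat version. She normalizes to a single-copy gene and fits day 3 treated/vehicle ratios against dose.

**3. How can she tell whether selection occurs in her cells?**

She calculates R = day 7 copies/day 3 copies for each condition. R(treated)/R(vehicle) is the factor by which waiting inflates residual integration. A rise with dose indicates selection, while similar retention supports later harvesting. She should check, because the mechanism is inferred from a few human donors.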